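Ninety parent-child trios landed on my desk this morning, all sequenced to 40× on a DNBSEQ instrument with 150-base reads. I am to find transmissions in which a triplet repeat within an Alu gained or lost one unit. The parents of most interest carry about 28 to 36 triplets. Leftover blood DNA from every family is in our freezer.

One miscall would look like a mutation. These alleles fit within a read, but few reads will cross them with mappable flanks, so calls could be off in most carriers. Retesting only apparent mutations would overlook alleles missed in both generations.

I'll keep the genomes for SNP phasing and sequence deep long-read amplicons, primed in unique sequence, from every mother, father and child. Nanopore counts can stay biased at any depth, so I'll use a single basecalling model and check a subset by fragment analysis before trusting one-unit changes.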